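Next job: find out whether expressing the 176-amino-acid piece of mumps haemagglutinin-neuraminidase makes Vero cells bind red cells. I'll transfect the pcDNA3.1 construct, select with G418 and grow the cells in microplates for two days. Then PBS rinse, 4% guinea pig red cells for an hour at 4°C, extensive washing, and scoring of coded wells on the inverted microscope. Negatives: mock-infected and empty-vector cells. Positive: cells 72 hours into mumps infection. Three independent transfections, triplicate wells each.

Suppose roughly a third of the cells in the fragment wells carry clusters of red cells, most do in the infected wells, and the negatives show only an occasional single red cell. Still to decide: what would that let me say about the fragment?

Let's first ask whether red cells could simply stick to Vero cells or survive our washes. To fool us, that background would have to produce clusters on a third of the cells. Our empty-vector cells, taken through the same selection and washing, show only occasional single red cells, as do the mock wells. With coded scoring and the same pattern across three transfections, background is far too small to explain the result. A third being positive is also reasonable, since G418 resistance doesn't guarantee strong expression.

Next we ask how far the interpretation stretches. Our 176 residues are under a third of HN and cannot form its whole receptor-binding propeller, so we shouldn't assume they bind as the intact protein does. That limits claims about mechanism, but leaves our comparison intact.

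We could say that expressing the fragment construct makes Vero cells adsorb guinea pig red cells at 4°C, with about a third scoring positive. The simplest reading is that the fragment reaches the surface and mediates binding. We shouldn't treat the comparison with infected wells as relative affinity, because expression levels differ. If we later want to claim direct, sialic-acid-dependent binding, we would add surface staining, antibody blocking and neuraminidase-treated red cells.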